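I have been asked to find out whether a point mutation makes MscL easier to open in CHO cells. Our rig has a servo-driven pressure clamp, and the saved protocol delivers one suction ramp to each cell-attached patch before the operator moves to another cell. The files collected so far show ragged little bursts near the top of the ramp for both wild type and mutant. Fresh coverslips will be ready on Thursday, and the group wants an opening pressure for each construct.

Those ragged bursts bother me. They look like partial responses, which can begin at nearly the same pressure in very different variants, probably because the cytoskeleton initially resists stretch. Repeated suction often brings out full responses, which are larger, less noisy and shut sharply on release. One ramp per patch could nearly double a sensitive mutant's threshold, however precise the servo is. I need more cycles on each patch.

My plan for Thursday is as follows.

1. I will use matched 6–10 MΩ pipettes and settle the ramp rate, rest interval and cycle limit on pilot cells. Ten cycles is a starting guess.
2. I will program ramps to about 150 mmHg that continue through flickers, release and allow recovery, repeating until I have several full responses or reach the limit.
3. With construct and pressure hidden, I will label each sweep by shape and reject any that fail to regain baseline.
4. I will read the measured pressure at the first evoked current or clear change in slope.
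5. I will average the two classes separately within each patch and **compare constructs on full responses**, counting each cell once. Pooling would dilute any difference.
6. I will also report partial thresholds, cycles to conversion and the fraction of patches that never convert. Those patches get no full threshold.

Reporter-only cells must show no comparable current under the same cycling. I will plot threshold against cycle to look for a plateau, and record excised patches, which should agree with the full responses. For comparison with published tensions, I can use τ = γ + rP/2, with adhesion γ of 1.6–3.7 mN/m, tip radius r and suction P at 133 Pa per mmHg.

The evidence for this behavior is narrow and comes from manual suction on neurons, so these checks matter on our rig.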